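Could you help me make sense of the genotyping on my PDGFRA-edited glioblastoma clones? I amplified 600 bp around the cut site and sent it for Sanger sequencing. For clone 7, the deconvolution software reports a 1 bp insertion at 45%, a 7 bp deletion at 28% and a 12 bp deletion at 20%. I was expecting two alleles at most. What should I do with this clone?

Keep clone 7, but don't call it a knockout yet. The 1 bp insertion and 7 bp deletion are frameshifts, but the 12 bp deletion is in frame and could leave a working receptor.

Three alleles are quite plausible, because glioblastoma cells are often aneuploid and PDGFRA is frequently gained or amplified. Your roughly 2:1:1 ratio fits four copies, two carrying the insertion. The next likeliest explanation is a mixed clone, from two founder cells or editing that continued after the first division. A fitting artifact is less likely if the trace is clean before the cut and the fit is above about 0.9.

I'd first run a western against parental cells with a C-terminal PDGFRA antibody. If protein remains, move to clones carrying only frameshifts, or retarget this one with a guide at a different site. If it looks absent, confirm by starving overnight, adding PDGF-AA (50 ng/mL, ten minutes) and blotting for phospho-PDGFRA and phospho-AKT.

If the clone is worth rescuing, reclone at 0.5 cells per well and sequence about ten subclones. The same three alleles in every subclone means extra copies, whereas alleles that separate mean a mixture, from which you may recover a clean knockout. Either way, take two or three independent clones forward, since subclones of clone 7 count as one.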